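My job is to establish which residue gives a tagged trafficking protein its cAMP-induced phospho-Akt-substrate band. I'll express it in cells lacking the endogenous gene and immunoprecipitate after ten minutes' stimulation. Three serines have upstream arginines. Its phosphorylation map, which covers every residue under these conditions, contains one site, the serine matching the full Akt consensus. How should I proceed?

Endogenous protein contaminating the mutant lane is the obvious worry, but these cells have none.

More interesting is that I'd be passing over two imperfect matches. Rigid templates miss real exceptions, and this antibody can detect PKA-type sites without the −5 arginine. When several such sites are phosphorylated, a band can outlast any single substitution.

But the overlooked serines must carry phosphate to contribute. The map covers both, and neither does. There is only one site available to detect.

I'll make the single alanine mutant at the consensus serine, compare it with wild type with and without stimulus, and normalise to recovered protein. I expect that one change to remove the band.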